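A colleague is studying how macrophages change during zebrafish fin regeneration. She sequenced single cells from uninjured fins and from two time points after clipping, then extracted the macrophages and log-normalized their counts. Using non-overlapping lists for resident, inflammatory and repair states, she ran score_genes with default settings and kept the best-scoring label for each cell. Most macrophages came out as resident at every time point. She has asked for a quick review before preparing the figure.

Rescore these cells with Adjusted Neighborhood Scoring before interpreting the proportions. Default scoring compares abundant markers against a very broad top expression bin, which can raise or lower an entire list's scores. Among similar macrophages, that shift alone could make the resident list win, however distinct the lists are.

Keep all time points together and rank genes by average log-normalized expression. Omit any marker in the highest 50, adding markers if too few survive. With a signature's own genes taken out of the ranking, slide a 100-gene window along it. For every marker, select the window whose average expression best matches that marker's average. In each cell, calculate marker expression minus the mean of its selected window, average over the signature, and choose the highest-scoring state.

Next, verify that each signature is centered near zero overall, and inspect independently identified groups for one list winning everywhere. The resident majority may be real, but the current scores cannot settle that. The new ones also depend on cell composition, so show their distributions beside the labels.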